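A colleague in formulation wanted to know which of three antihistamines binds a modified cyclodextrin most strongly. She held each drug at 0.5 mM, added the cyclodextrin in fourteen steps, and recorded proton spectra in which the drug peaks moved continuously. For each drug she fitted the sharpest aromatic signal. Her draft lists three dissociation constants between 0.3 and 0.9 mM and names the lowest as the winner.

The draft does not yet establish that order. Different protons on one drug can yield constants far enough apart to swap the places, and a sharp peak may still shift too little to be reliable. Her existing spectra allow a better analysis.

1. She should track all resolved, nonexchanging drug protons and note any regions without a probe.

2. She should fit each to δ = δ₀ + Δδmax·[S − √(S² − 4PL)]/(2P), where P is total drug, L is total cyclodextrin, and S = P + L + Kd. This form is needed because Kd is close to P.

3. Each curve needs inspecting for saturation. A straight line fixes only Δδmax/Kd and cannot support a rank.

4. Several hundred refits, with varied starting values and one random point omitted, will expose unstable fits. That spread understates uncertainty, so confidence intervals should come from replicates or a bootstrap.

5. The central step is to fit one shared Kd per drug, provided its protons agree or the outliers have small or nearly linear shifts. Unlike an average, this favors the large, dependable shifts. She should display the per-proton spread alongside it. If large, saturating curves leave systematic residuals, or the intervals for their log Kd differences exclude zero, she should check pH, reference drift and multiple occupancy. Persistent conflicts call for separate apparent constants.

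6. She should draw about 10,000 times from the bootstrap distributions, rank each draw, and count how often each drug takes each place.

7. Finally, she should rerank with each proton removed in turn. One drug beats another only if their order survives. Otherwise, she should call the result probe-dependent and identify the proton responsible.

Pooling is supported for cyclodextrin–drug complexes in this affinity range, though a costly formulation decision still deserves confirmation by calorimetry.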